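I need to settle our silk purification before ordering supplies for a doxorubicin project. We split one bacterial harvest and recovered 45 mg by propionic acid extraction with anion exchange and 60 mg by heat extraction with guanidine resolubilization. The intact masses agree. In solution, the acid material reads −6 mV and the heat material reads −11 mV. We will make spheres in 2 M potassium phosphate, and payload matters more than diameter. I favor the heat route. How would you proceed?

Make spheres from both before ordering. The drug binds assembled particles, whose charge ranking can be the opposite of your readings. Your acid material could give spheres around twice as negative that hold one and a half to two times the doxorubicin.

Support for this is limited, so check sphere zeta potential in 10 mM NaCl and measure how much drug equal sphere masses remove overnight. If the acid stock wins, use it unchanged. Precipitating it and redissolving it in guanidine thiocyanate should give smaller, smoother spheres, but you would have to establish charge and payload afresh.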